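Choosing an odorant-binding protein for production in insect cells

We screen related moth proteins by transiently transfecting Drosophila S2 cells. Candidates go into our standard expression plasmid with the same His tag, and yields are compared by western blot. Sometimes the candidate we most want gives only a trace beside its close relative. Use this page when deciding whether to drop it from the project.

Each band reflects a coding sequence working together with the plasmid around it. A backbone can suit one insert and severely restrict its relative, so standardizing the plasmid does not remove its influence.

1. Transfer both candidates to another S2-compatible vector with a different 5′ untranslated region, which may affect translation or message stability. Retain the tags and start codon context to keep the comparison interpretable.
2. Transfect all four constructs in parallel, using at least two DNA preparations each, so that one bad preparation cannot decide the outcome.
3. Blot serial dilutions, because saturated or barely detectable bands distort ratios.
4. Correct for loading and divide the weak candidate's signal by the strong one's within each vector. A reproducible change in this ratio shows vector dependence.
5. Keep the candidate if its yield recovers. If it stays low, an intrinsic limit is more plausible, and mRNA and turnover measurements become useful.

Evidence for this effect is narrow, and its frequency in insect cells is uncertain. These steps test it for your own pair.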